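To find damaged neurons in a worm, you count broken axons and missing cells. But in young adults carrying the Alzheimer's risk gene APOE4, egg laying fails while the neurons responsible generally survive. Their axons become kinked, for unknown reasons, and your count passes them as healthy.

Biochemists screen certain enzymes that activate amino acids by watching an isotope move into ATP. That requires the reaction to run backwards, and a working enzyme can score zero, probably because it barely reverses. Both tests demand something beyond the event we care about.

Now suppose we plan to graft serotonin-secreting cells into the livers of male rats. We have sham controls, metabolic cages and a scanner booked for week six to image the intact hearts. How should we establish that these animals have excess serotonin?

Any breakdown product we might measure carries its own demand, like cell death or reversal: the hormone must take that particular exit. The clinical marker, urinary 5-HIAA, requires oxidation, so disposal by another route could make us abandon a good model.

In mice with such tumors, 5-HIAA can stay near control levels while the right heart valves thicken, possibly because serotonin is conjugated instead. Laboratories differ on this, and for rats it is only a suspicion. So pilot both compounds in 24-hour urine from grafted and sham animals. Express serotonin itself as ln(serotonin/creatinine), treat 5-HIAA likewise, and adopt whichever separates the groups and follows valve volume.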